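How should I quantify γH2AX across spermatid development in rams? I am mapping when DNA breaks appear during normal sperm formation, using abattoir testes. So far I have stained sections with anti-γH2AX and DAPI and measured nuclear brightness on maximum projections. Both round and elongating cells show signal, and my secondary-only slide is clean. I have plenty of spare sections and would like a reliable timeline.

**Best answer:** Add an acrosome marker and check each stage for overlap before plotting anything. In mice, anti-γH2AX may cross-react with the acrosome, although this is unverified and labs report different things in round spermatids. If it happens in rams, acrosome growth could masquerade as the onset of breaks. Secondary-only slides and positive sex bodies cannot detect that.

Use peanut agglutinin at about 5 µg/mL with a well-separated fluorophore, sequential acquisition and single-stain controls. Take confocal slices about 0.3 µm apart and read them individually and orthogonally, since projections pile acrosome onto chromatin.

Wherever γH2AX tracks the granule, cap or ridge, expand the lectin mask by your measured blur, which is greater axially, and subtract it from DAPI. Leave the other stages unmasked. Count foci in round cells and measure mean background-subtracted intensity in elongating ones, step by step. Expect real remodeling signal during elongation, though mouse step numbers may not transfer.

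Plot each ram's timeline with no mask, your mask and a wider one, reporting lost volume and inseparable cells. Corroborate the peak with another antibody and TUNEL.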